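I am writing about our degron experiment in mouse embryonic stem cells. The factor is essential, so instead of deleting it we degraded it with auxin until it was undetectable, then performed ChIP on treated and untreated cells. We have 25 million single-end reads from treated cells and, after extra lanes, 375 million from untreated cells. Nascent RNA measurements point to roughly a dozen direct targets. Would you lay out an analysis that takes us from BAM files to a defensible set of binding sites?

Data like yours arise when extra lanes go to the interesting sample while the control stays at its original depth. Your depleted cells serve as a knockout with one fifteenth of the reads. MACS2 will scale the larger library down, but that differs from sampling fewer reads, and about half the sites can disappear. The cause is unsettled, and the evidence is narrow and comes from early MACS2, so the plan includes a check.

1. Obtain the fragment length, L, from strand cross-correlation.

2. Make five random subsets of the untreated reads at up to about 1.5 times the control's depth. This is the step that matters most. Here, 30 million divided by 375 million is 0.08, so use `samtools view -b -s 1.08`, then 2.08 through 5.08. Leave duplicate removal until afterward as a precaution.

3. Call every subset against the treated sample at q = 0.05. Do likewise with the undivided library to measure any loss. If it returns fewer peaks, do not base your confident set on it.

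4. Rerun the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`. You should get hundreds of candidates or more, most of them noise.

5. Put all ten pairs of relaxed lists through irreproducible discovery rate (IDR) analysis, accepting peaks that consistently pass 0.01.

6. Set those beside the default subset calls. A match argues that the list is not short merely because the cutoff was strict. If they differ, seek a stable list at other subset depths.

7. Browse both tracks near related genes, since a weak site can still escape. Report such finds separately.

8. Validate with a new biological replicate or ChIP-qPCR against depleted cells, because every subset inherits the original library's artifacts.

With so few sites, expect under 1% of reads in peaks and a normalized strand coefficient below 1.05. Neither justifies rejecting the data, and relative strand correlation will tell you more.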